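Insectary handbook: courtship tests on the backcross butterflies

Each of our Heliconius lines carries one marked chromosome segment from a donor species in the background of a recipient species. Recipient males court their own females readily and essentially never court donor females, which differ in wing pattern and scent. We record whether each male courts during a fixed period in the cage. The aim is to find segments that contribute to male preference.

Most people would first offer females of both pure species. However, one segment can shift preference without overcoming rejection, leaving donor courtship at zero.

1. Pilot F1 females, because you need a target that carries donor cues and is disfavored but sometimes courted.
2. Split each line's males between F1 and recipient females, so that each line supplies its own baseline. Carriers may court less overall than segment-free controls.
3. Subtract the fraction courting recipient females from the fraction courting F1 females. Retest lines with positive differences, since these suggest reversed preference.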